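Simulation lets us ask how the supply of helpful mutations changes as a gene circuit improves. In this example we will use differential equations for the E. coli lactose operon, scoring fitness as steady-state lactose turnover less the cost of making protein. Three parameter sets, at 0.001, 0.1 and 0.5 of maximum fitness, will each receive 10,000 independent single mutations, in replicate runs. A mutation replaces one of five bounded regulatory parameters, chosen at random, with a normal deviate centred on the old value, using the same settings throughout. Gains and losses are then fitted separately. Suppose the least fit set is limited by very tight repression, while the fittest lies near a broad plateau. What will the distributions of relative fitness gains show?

The usual expectation of exponentially distributed gains comes from extreme-value arguments for well-adapted genotypes, where beneficial mutations are rare draws from a fitness tail. A tightly repressed circuit need not meet that condition, because many changes loosen repression and can multiply its tiny output. The ceilings also differ: relative gain, the increase divided by starting fitness, cannot exceed 999, 9 and 1 for the three sets.

The normal mutation rule could itself shape the results. Where fitness responds almost linearly, each parameter's gains will resemble a half-normal distribution, so the fitted form partly reflects that choice. To overturn the comparison, however, the rule would have to offset the large difference in sensitivity between tight repression and a plateau. With identical settings throughout, that is unlikely.

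All three distributions should therefore be right-skewed, with small gains commonest, but on very different scales. The 0.001 set should have the largest mean relative gain and longest tail, potentially including many-fold improvements. The 0.1 set will probably be intermediate, and the 0.5 set should be compressed near zero. An exponential may fit parts of these distributions, but the robust result is that relative gains shrink as the circuit improves.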